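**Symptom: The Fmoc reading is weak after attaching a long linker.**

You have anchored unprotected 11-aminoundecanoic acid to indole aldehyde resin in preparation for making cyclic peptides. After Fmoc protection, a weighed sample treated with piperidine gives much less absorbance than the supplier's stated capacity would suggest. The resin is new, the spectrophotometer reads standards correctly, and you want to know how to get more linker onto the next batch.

Form the imine in 3:2 acetic acid/methanol over plenty of 3 Å molecular sieves, and take the sieves out before reducing it.

Look first at your dehydrating agent. Trimethyl orthoformate seems more compatible with acid, but can cost you about two thirds of the loading available with sieves. If you used THF or dichloromethane, much of the linker probably never dissolved. Acetic acid solves that without a separate salt or ester preparation.

For 150 mg of resin (about 0.12 mmol), proceed as follows.

1. Fully dissolve 20 equivalents of linker in 7.5 mL of glacial acetic acid.
2. Combine with the resin, 5 g of sieve pellets and 5 mL of anhydrous methanol in a 50 mL polypropylene tube. Shake it on its side at 37 °C for 18 hours.
3. Pour the suspension off the pellets. Rinse them repeatedly with the same supernatant to recover trapped resin.
4. Add NaBH3CN (30 equivalents) in 2.5 mL of anhydrous methanol, and stir at room temperature for 18 hours. Keep the tube vented in a fume hood because of hydrogen and possible HCN. Collect liquids as cyanide waste.
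5. Wash with methanol until no dust remains, since dust lowers the apparent loading. Dry to constant weight.
6. Swell in DMF and react with Fmoc-OSu (3 equivalents) and DIPEA (9 equivalents) for 2 hours. Rinse with DMF, methanol and ample dichloromethane.
7. React with trityl chloride (2 equivalents) and DIPEA (10 equivalents) in dichloromethane for 18 hours, then wash and dry. Before cyclization, unmask the carboxyl with 80:15:5 acetic acid/methanol/triisopropylsilane for 1 hour.
8. Repeat the piperidine assay in a 1 cm cell. Calculate mmol/g as A301 × volume (mL) × dilution factor / (7.8 × mg of resin).

Support for the size of the improvement is thin, and it does not predict an absolute loading. With another resin, another solvent or a readily soluble amine, try both dehydrating agents on a small scale first.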